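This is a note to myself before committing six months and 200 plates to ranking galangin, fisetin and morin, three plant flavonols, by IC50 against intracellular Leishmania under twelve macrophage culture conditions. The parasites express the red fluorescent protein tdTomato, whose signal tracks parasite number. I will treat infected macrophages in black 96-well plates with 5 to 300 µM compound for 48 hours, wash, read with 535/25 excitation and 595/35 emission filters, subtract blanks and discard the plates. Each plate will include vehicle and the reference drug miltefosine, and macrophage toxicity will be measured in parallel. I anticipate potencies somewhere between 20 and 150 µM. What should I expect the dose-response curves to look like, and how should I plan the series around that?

You would hope for falling sigmoids, but the reader measures everything fluorescent left in the well, so let's think about what survives the wash. These compounds are all 3-hydroxyflavones, which I know to be fluorophores. They are dim in water and can become much brighter in membranes, on proteins or when bound to metals. Washing removes the dim fraction and may leave the bright one, so you could be staining the macrophages as you treat them.

Do your filters rescue you? The parent compounds absorb mainly in the near ultraviolet and violet, well short of your window of roughly 522 to 548 nm. That makes absorption of the tdTomato light unlikely, and I would drop it. Added fluorescence is harder to dismiss. Ionisation and metal binding shift the spectra redwards, two days in medium allows oxidation, and cells bathed in 300 µM compound could hold vastly more flavonol than reporter. Even a weak spectral tail might then count.

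Would anything in the plan reveal it? Vehicle, miltefosine and ordinary blanks contain no flavonol, so they would all look perfect. Compound in cell-free wells would mostly wash away. Macrophage loss could mimic killing, but your toxicity assay already addresses that.

So I expect a falling parasite signal, with a real risk of a rising background beneath it. The curves would then flatten above the miltefosine floor or turn upwards at high doses, inflating or abolishing the IC50. Because uptake and brightness differ among compounds and could change with culture conditions, the error could reproducibly reorder your ranking. I am confident of the chemistry but unsure of its size through these filters, and discarded plates cannot be recounted.

Start with a pilot in your most dissimilar conditions, giving the full dose ranges to uninfected macrophages alongside infected ones, washed and read identically. Then fix those plates and count amastigotes with a DNA stain. If the uninfected wells stay dark and the counts agree, run the series as written. Otherwise, rank the flavonols by parasite counts.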